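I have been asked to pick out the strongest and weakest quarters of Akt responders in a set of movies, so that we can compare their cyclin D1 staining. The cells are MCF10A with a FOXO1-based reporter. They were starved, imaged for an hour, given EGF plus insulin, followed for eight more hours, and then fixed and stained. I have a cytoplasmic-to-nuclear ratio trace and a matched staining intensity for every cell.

My first instinct is to rank cells by their initial jump, but that would sort them partly on export that Akt did not cause. Any cyclin D1 association would inherit the error. Specificity arrives only about an hour after stimulation, so I will rank by median ratio over 90-480 minutes minus the baseline median.

Before assigning groups, I need matching wells pretreated with vehicle or either of two distinct Akt inhibitors. I expect a short hump despite the drugs, then suppression. My window must begin after both humps have subsided.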